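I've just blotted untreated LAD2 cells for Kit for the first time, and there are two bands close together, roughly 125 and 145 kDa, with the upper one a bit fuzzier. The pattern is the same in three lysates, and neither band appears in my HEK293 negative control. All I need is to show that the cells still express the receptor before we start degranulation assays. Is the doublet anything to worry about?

No, that doublet is what Kit normally looks like. The band at about 125 kDa is the immature, high-mannose form still passing through the ER and early Golgi, and the one at about 145 kDa is the mature, fully glycosylated receptor that reaches the cell surface. The upper band is fuzzier because its sugar chains vary from molecule to molecule. With the same pattern in three lysates and nothing in HEK293, you have good evidence that your cells express Kit.

For your records, show both bands alongside the negative control and a loading control, and label them as mature and immature Kit. Their ratio may shift between harvests, since the SCF in LAD2 medium drives internalisation and degradation of the mature form, so a weaker upper band soon after feeding is no cause for concern.

You can go ahead with the degranulation assays. LAD2 cells can lose IgE responsiveness over long culture while remaining Kit positive, so include a positive control such as substance P or ionomycin in the first run. If that works but IgE crosslinking gives little release, check surface FcεRI by flow cytometry or thaw an earlier vial.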